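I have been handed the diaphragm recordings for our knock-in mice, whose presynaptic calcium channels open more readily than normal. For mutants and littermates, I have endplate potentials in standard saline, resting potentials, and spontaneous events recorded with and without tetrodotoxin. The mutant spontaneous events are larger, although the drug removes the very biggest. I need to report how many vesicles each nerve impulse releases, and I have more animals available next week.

When about 80% of stimuli release nothing, Poisson statistics predict that about 90% of successes are single vesicles. My spontaneous events carry no such assurance. At hyperexcitable terminals they can stay inflated even in tetrodotoxin or calcium-free saline, probably because vesicles fuse together in time, so dividing by their mean could hide much of the release.

Next week I will record the mean response V in standard saline, then lower calcium without tetrodotoxin until four stimuli in five fail. I must titrate each genotype separately, since the mutants will probably need less. Stimulating well above threshold, I will collect about 100 successes at the expected latency. The center of the first histogram peak above the failures is my quantal size, q.

Vesicles per impulse is then V/[q(1 − V/D)], where D is reversal minus resting potential, provided resting potential and input resistance match between salines.

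The evidence for multivesicular minis is indirect and comes from flies, so I will lower calcium further and confirm that my peak stays put. If the minis match it, I can use them after all.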